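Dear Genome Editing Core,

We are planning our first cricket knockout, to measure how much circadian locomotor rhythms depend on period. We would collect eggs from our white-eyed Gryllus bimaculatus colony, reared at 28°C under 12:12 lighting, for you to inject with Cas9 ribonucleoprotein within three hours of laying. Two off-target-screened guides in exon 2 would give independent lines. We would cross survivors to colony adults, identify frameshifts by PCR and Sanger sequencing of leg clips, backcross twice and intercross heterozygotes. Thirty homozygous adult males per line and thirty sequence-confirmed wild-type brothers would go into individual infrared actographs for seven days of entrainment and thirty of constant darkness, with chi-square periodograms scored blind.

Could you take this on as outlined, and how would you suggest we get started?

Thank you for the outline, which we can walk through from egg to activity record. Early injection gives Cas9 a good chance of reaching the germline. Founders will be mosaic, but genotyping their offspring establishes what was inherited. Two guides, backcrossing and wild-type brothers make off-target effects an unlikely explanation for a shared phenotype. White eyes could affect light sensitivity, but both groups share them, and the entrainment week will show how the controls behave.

The white-eyed stock raises another question, though: is period intact before we edit it? Sanger sequencing reports only the chromosomes that amplify, so an animal missing the primer sites on one copy looks wild type. Logic takes us only as far as that blind spot. Limited experimental evidence on this strain supplies the rest: it can carry a large period deletion that includes exon 2 and mimics a knockout when homozygous. Its frequency and spread among colonies are unknown. Neither guide could cut that allele, and a frameshift paired with it would be misread as homozygous.

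The smallest check that settles it is one digital PCR per prospective parent, using a leg clip to compare exon 2 with a single-copy autosomal reference. A ratio near 1 means two copies, and the animal can be used. A ratio near 0.5 marks a carrier, however clean its sequence. No exon 2 signal with a working reference indicates a homozygous deletion, and means that carriers are probably common. Ordinary PCR alone will not do, because carriers still give a band.

We would be glad to take this on. Please start by isolating virgin males and females and sending us their clips. We will pair those with two copies and use only their families for injection eggs and backcross partners.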